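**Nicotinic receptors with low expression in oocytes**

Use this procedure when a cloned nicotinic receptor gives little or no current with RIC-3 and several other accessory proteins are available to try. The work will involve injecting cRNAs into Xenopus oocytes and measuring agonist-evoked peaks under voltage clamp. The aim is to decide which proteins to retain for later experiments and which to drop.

1. **Add each candidate separately as well as in a pool.** Keep RIC-3 throughout, and include a baseline with no candidate. Pooling can hide an effective helper, as it does for Brugia malayi ACR-16, whereas the nematode levamisole receptor requires a combination. How widely masking occurs is unknown, so test both arrangements.
2. **Use one batch and one recording day, with a proven relative alongside.** This keeps groups comparable and shows whether the assay works.
3. **Compare on day two and again on day three.** Some weak receptors develop slowly, though waiting cannot be relied on to cure silence.
4. **Repeat the strongest condition in another batch.** Equalizing total RNA with an unrelated cRNA separates interference from RNA load.
5. **Try pairs if all test groups are silent.** Uniform silence says nothing about pooling.
6. **If currents remain tiny or absent, try a well-expressing relative's intracellular loop and screen again.** Pharmacology may shift, so compare the reciprocal chimera with its well-expressing parent.
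7. **Reject no candidate on a pooled result alone.** Retain a pool only when it does at least as well as the best single addition.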